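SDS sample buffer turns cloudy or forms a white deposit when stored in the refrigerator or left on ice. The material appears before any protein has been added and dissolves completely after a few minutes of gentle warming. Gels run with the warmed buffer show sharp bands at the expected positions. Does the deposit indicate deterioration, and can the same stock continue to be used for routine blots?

No, the deposit doesn't indicate deterioration, and you can keep using the stock. SDS simply comes out of solution in the cold, and your sharp bands confirm that it works once redissolved.

Warm it at about 37°C until completely clear and mix before pipetting, so that each sample gets the full SDS concentration. To avoid the nuisance, store it at room temperature without reducing agent and add DTT (50 to 100 mM final) or 2-mercaptoethanol (2.5 to 5% final) just before use. If it already contains reducing agent, freeze small aliquots at -20°C, since that component does oxidise with time.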